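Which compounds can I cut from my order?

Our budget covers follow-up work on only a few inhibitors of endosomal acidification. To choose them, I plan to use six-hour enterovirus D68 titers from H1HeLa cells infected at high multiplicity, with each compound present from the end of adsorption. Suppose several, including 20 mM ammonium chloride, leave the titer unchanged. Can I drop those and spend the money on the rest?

Not yet, because that rule would discard a compound that inhibits strongly. In your system, 20 mM ammonium chloride gives normal yield on your schedule, but sharply lowers titer and reduces viral RNA when first added at three hours, during exponential growth. Your other negatives may or may not do likewise. Retest each at its original dose, starting either after adsorption or at three hours and leaving it on. Harvest together at six hours, comparing against drug-free controls with matched medium changes. Keep anything that lowers titer on either schedule in contention, then place your order.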